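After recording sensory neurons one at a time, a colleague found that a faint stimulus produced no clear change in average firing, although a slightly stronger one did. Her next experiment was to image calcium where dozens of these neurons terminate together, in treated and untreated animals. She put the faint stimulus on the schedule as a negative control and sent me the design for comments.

I advised using a true blank, because her faint stimulus might well produce a signal. Imaging N converging axons improves detectability by as much as √N on every trial, potentially beating an average of several electrode recordings despite optical noise.

She should treat the terminals as one region, average repeats within animals, and test both intensities against the blank, since the gain is not established for every system. Before attributing any treatment difference to receptor sensitivity, she also needs spike dose-response curves from both groups. Terminal calcium and firing can change independently.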